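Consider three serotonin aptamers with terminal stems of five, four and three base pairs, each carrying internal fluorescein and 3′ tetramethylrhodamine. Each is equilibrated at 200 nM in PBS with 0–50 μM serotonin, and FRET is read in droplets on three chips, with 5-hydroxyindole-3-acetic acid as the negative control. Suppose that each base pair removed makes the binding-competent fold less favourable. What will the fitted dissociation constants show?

I start from the coupling between folding and binding. If serotonin binds only the competent fold, the apparent Kd is the intrinsic Kd divided by the fraction of unbound aptamer in that fold. Making the fold less favourable should therefore weaken binding. A base pair is worth roughly 1–2 kcal/mol, which could mean a five- to thirtyfold change once the aptamer is mostly unfolded, and less while it remains mostly folded.

If I got the wrong ranking despite agreeing chips and a flat negative control, where would I look? The dyes come to mind, since every chip would reproduce their effects. Tetramethylrhodamine can stack on a terminal base pair, and an internal fluorescein can disturb local structure. But all three variants carry the same labels, so much of that contribution is shared. To reverse the order, the difference in dye effects between variants would have to outweigh the lost base pair. That is possible, but nothing here suggests it, and modest changes in the spacing of the constants are likelier. Different dye separations would mainly change the FRET amplitude, which I would fit separately for each variant.

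I would also look at ligand depletion. With 200 nM aptamer, the midpoint in added serotonin is the Kd plus 100 nM. A simple hyperbolic fit would thus overestimate a tight Kd and compress the differences, although it would preserve their order. A quadratic fit handles this, provided the Kd is not far below the aptamer concentration.

I expect the fitted dissociation constants to rise as the stem shortens: lowest for five base pairs, intermediate for four and highest for three. These are apparent constants that include the cost of folding, so the rise need not mean that contacts with serotonin have changed. If the shortest variant does not approach saturation by 50 μM, I would report a lower bound for its Kd.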